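A chemist tagging ketones in river organic matter would naturally assume that surplus reagent is harmless. In fact, tagging peaks at an intermediate dose, and a large surplus gives nearly as little as a shortage. The cause is unknown.

Likewise, when gourd seeds are soaked in bacteria carrying a gene-silencing construct, the dense suspension used for leaves silences fewer seedlings than a dilute one, possibly through stress. Both responses have a summit that is easy to pass unknowingly.

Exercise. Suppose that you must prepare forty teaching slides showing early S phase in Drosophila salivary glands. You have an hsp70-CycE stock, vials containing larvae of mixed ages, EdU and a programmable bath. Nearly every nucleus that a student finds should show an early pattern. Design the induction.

Solution. The input is adjustable, and it is tempting to set it high for safety, although excess can reduce the wanted output. Here temperature replaces reagent dose or bacterial density, and early nuclei are the yield. Overshooting would leave students with blank or mismatched nuclei. The chemist can raise the yield by reacting longer at a moderate dose, but you need a narrow window, so waiting longer won't help.

The usual 37 °C shock does overshoot: entry is delayed and dispersed, probably because transcription restarts unevenly. Pick larvae about to pupate, in which natural replication has mostly ceased. Heat them at 35 °C for 30 minutes, then return them to room temperature. Dissect 70–90 minutes later, favouring 90 for nearly complete labelling, and check the patterns on a pilot slide before making the batch.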